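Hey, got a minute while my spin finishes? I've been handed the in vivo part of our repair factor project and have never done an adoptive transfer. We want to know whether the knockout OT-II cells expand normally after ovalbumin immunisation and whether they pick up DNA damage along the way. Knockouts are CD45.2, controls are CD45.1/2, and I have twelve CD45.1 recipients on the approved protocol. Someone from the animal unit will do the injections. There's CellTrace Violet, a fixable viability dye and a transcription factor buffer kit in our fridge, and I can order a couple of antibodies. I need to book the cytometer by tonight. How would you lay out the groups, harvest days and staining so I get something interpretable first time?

Co-transfer knockout and control cells 1:1, so every mouse carries its own control. I'd harvest on day 3 for division and damage and day 6 for accumulation, with four immunised and two unimmunised mice each time. Book about three hours on both days, plus a short slot on transfer day.

1. Order fluorescent anti-γH2AX (Ser139) and anti-active caspase-3, assuming you already have CD4, CD45.1 and CD45.2. Those three take priority if you don't.
2. On day -1, isolate naive CD4 cells from sex-matched donors, avoiding male cells into females. Mix equal numbers of OT-II cells, checking Vα2 and Vβ5 if available, and label with 5 µM CellTrace Violet for 20 minutes at 37°C.
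3. Measure the input ratio by flow, and have 500,000 total cells injected intravenously per mouse. That makes day 3 recovery easier, though 50,000 gives more physiological expansion in a follow-up.
4. On day 0, immunise as your protocol allows, typically with 50 to 100 µg ovalbumin in alum intraperitoneally. Harvest spleen and mediastinal nodes for that route, or draining nodes after subcutaneous injection.
5. Keep cells cold and process promptly. Stain for viability and surface markers, fix with your kit, then stain γH2AX and caspase-3. Include a γH2AX fluorescence-minus-one control and cells given 25 µM etoposide for two hours.
6. Gate live CD4 singlets, then separate the donors by CD45.1 and CD45.2. Aim for at least 1,000 cells per genotype, using counting beads or organ counts for absolute numbers.

Report the knockout-to-control ratio normalised to input, and analyse mice as pairs. Compare γH2AX in caspase-negative cells at matched divisions, adding a DNA dye if possible, because replication makes even healthy controls bright. Normal dye dilution with fewer knockouts suggests poor survival, while loss in unimmunised mice suggests an engraftment problem or rejection.

Ask which repair step your factor performs. If it's Apex1, expect knockouts to stain below controls despite carrying more lesions, probably because they cycle less and leave abasic sites uncut. Evidence on this is mixed, so check by sorting divided cells of each genotype and measuring abasic sites with an aldehyde-reactive probe. Losing a factor that resolves breaks can raise γH2AX instead.

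Rehearse the panel on spare splenocytes first, checking that the CD45 stains survive fixation and γH2AX works in your buffer. If it's weak, try formaldehyde followed by cold methanol, rechecking your fluorophores.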